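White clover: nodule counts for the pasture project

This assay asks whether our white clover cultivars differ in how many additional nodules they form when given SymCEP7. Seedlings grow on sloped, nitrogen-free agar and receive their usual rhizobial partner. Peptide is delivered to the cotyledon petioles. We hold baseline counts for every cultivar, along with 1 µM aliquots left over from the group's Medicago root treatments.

1. Before comparing cultivars, test water and tenfold dilutions from 1 µM to 1 pM. A root dose can act in reverse on shoots. On Medicago petioles, 1 µM suppresses and delays nodulation, 100 nM appears inactive, and 10 pM to 10 nM promotes it.

2. Make 10 nM the positive control. It also promotes nodulation in white clover, but clover's inhibitory threshold is unknown and needs measuring.

3. Pipette 10 µl onto four-day-old seedlings, topping up daily for five days. Prevent runoff and shoot contact with agar so that only shoots are dosed.

4. Begin no later than inoculation, because the susceptible root zone lasts about two days. Start any root treatments at least 48 hours ahead, because uptake is slow. These timings rest on limited Medicago evidence, so check them with staggered starts.

5. Count about 24 plants per dose at 14 days and once earlier to reveal delays. Repeat independently.

6. Test each dose against water, two-sided, since a single trend hides opposing effects.

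7. Try lower doses before calling a cultivar unresponsive, as it may have received too much.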